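A rule of thumb retains the characteristics of the cases that produced it, and projects them onto whatever comes next.

Microbiologists encounter this when counting gene copies. Replication speeds taken from other species imply that a slow-growing bacterium holds few half-copied chromosomes. But its replication is probably slow as well, and a single gene near the starting point can appear duplicated against one near the finish.

Genetic engineers encounter it when adjusting protein output through the start codon, the signal to begin translation. Strengths tabulated for one gene can be severalfold too high or too low for another, probably because the RNA folds differently or offers other places to start.

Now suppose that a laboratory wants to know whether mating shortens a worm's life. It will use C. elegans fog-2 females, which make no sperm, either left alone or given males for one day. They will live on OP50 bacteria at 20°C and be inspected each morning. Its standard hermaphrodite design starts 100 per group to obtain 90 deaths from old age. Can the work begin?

That 90% yield is this laboratory's equivalent of the imported speed or codon table. It describes worms that fertilize themselves, and assumes that changing their reproduction will leave their accidents unchanged. The resemblance is one of reasoning, and only worm biology can say which way the error runs.

It can run badly short. Virgins might be expected to die climbing the dish in search of mates, but only about 1% do. Instead, more than half can rupture through the egg-laying opening, possibly because unfertilized eggs accumulate. Mating almost ends that danger, but about half the mothers can be killed by young hatching inside them. A real difference could be lost in the depleted sample.

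The laboratory should provisionally count on 40–45% reaching a natural end, and start 200–225 per group. Findings vary between laboratories, so it should first follow a small cohort of each kind for life, note why each animal is lost, and set the final numbers accordingly.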